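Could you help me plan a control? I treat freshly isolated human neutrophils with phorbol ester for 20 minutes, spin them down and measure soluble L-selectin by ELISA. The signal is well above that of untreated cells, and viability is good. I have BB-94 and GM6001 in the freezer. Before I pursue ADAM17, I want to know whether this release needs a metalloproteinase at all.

Most people would try an inhibitor first, and you should too. These drugs can miss ADAM17 when receptor accumulates over days in unstimulated cultures, where stable knockdown has to decide. Your release follows 20 minutes of phorbol stimulation, which they inhibit well.

Preincubate cells with 10 µM BB-94 or matched vehicle, keep it present during stimulation, and include unstimulated tubes for both. Subtract those baselines and compare the induced release across donors. Strong suppression implicates a metalloproteinase without identifying which. No suppression with a working drug stock argues against one.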